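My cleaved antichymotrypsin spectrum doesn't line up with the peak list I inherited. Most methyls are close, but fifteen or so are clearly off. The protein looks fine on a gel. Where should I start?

Start by finding out exactly which protein, protease and conditions produced the peak list. My best bet is a pH or temperature difference, since either can move a subset of methyls, whereas a referencing error moves everything equally.

Before using more sample, subtract any common offset and, if the list is assigned, map the outliers onto a cleaved antichymotrypsin structure. Then work through these causes in order.

1. The conditions differ. Outliers near histidines suggest pH, while scattered changes, particularly in upfield methyls near aromatic rings, suggest temperature. Measure the pH of the sample itself, then match the original buffer, salt and temperature. Check whether any pH quoted in D2O was corrected, since that accounts for 0.4 units.
2. The construct differs. A tight cluster suggests a point mutation, polymorphism or different tag. Compare the actual sequences, and check whether either protein was glycosylated plasma material.
3. The cleavage site differs. Proteases can cut the loop a few residues apart or trim the N terminus without visibly changing a gel. In antitrypsin, a shorter inserted strand shifts methyls around the base of sheet A. Antichymotrypsin may behave similarly, so check this first if your outliers cluster there. Get intact masses of both fragments, especially the roughly 4 kDa C-terminal peptide, and repeat with the original protease if needed.
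4. The conformation or list is mislabelled. Differences throughout sheet A and the shutter suggest that you are comparing different forms. Cleaved protein stays folded well beyond the native transition at roughly 55 to 60 C, so a melt alongside uncleaved material will check yours. Doubled peaks suggest a mixture.

The quickest experiment is to record spectra 5 degrees either side of your current temperature, then move the pH by about 0.3 units. If the outliers head towards their listed positions, you have your explanation. Otherwise, send the sample for mass spectrometry.

If everything matches, ask for the original spectrum, because lists can contain aliased peaks and transcription errors. Failing that, transfer the unambiguous assignments and confirm the rest by methyl NOESY or targeted mutants, since the nearest peak may be the wrong one.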